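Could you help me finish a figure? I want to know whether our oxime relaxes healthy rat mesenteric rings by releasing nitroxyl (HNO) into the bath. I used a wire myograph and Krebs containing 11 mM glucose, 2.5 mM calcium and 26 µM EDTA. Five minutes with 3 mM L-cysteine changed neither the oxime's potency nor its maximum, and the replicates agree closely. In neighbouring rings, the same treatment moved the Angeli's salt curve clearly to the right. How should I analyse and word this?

You can take the ordinary reading, which is that these data argue against extracellular HNO as the mediator.

Overlapping curves are uninformative when Krebs lacks a chelator. Cysteine added only minutes before can then miss a known HNO donor in healthy mesenteric arteries, even while working in diabetic ones. Your buffer already contains EDTA, which restores that inhibition, and your Angeli's salt rings confirm that it was enough. You have no need to repeat the experiment.

1. Fit the full curves to obtain pEC50 and maximal relaxation for each rat and condition.
2. For both agents, calculate ΔpEC50 as the control value minus the cysteine value, and express the fold shift as 10^ΔpEC50.
3. Show ΔpEC50 and the difference in maximum with confidence intervals. A loss of either potency or maximum would have counted as inhibition, supporting HNO without establishing it.
4. Put the buffer composition in the legend.

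You could write, "Cysteine inhibited relaxation to Angeli's salt but not to the oxime, arguing against mediation by extracellular HNO."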